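Energy supplied for one purpose is available for others, so a procedure can create the species it later reports. When proteins that span a membrane many times are warmed in the detergent SDS, much of the sample can aggregate. The aggregate forms a sharp gel band, readily mistaken for protein modified by the cell.

Heated electrospray, which turns dissolved molecules into ions for weighing, can similarly knock sugars off peptides, probably as the droplets form and dry. Small forms then seem commoner than they are. The mechanisms differ, but both artifacts escape notice by resembling something expected.

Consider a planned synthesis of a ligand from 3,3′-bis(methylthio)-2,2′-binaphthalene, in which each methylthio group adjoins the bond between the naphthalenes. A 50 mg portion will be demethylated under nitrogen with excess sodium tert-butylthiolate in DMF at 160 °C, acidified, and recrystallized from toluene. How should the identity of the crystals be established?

The energetic step here is the demethylation, and the bonds assumed to survive it are those between sulfur and the rings. In the biphenyl series, the same arrangement can lose one sulfur under these conditions and yield principally a dibenzothiophene. Evidence is limited even there, so closure of the binaphthalene is a suspicion to test. The resulting fused thiophene would be symmetrical and free of SMe and SH signals, and could be reported as the disulfide. Unlike a spray artifact, it would really be in the bottle, and gentler measurement would not restore the ligand.

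The sulfur count must therefore precede any assignment of oxidation state. Obtain an accurate mass by soft ionization, comparing losses of 28.031 for dithiol, 30.047 for disulfide and 62.019 for ring closure. Add sulfur analysis if the instrument might itself have removed the atom. For an early indication, compare the singlets of the protons beside the biaryl bond with those of the precursor, since closure should turn them into strongly deshielded bay protons.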